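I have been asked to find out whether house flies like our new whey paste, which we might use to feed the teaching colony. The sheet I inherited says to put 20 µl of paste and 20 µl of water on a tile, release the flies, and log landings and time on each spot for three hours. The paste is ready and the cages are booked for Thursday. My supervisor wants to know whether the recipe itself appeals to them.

Above all, I need to put the paste directly beside an equal droplet of plain agar. Flies can visit and linger at a moist, lasting lump far more than at water, so even an unappealing recipe could win the inherited test. I'll try 1–2% agar in water, checking beforehand that it stays raised for three hours. Separate cages will get agar against water, since I don't know how strongly house flies respond to the blank. I'll randomise sides, supply drinking water and compare within cages. Unless the paste beats agar, I can't credit its ingredients.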